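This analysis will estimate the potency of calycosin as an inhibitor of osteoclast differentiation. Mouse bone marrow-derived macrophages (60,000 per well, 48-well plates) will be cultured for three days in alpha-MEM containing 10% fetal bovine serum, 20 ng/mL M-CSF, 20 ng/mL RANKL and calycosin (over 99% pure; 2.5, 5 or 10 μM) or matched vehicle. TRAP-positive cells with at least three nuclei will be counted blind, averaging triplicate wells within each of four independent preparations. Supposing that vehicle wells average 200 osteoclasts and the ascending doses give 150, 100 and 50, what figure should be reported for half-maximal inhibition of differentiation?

Against 200 osteoclasts in vehicle, we have 25%, 50% and 75% inhibition at 2.5, 5 and 10 μM. Before naming a potency, we should check what the assay relies on. TRAP counting needs precursors that survive in M-CSF, respond to RANKL and fuse, and mouse marrow macrophages are the standard material for it.

It also assumes that the compound leaves those precursors alive. Could we simply be killing them? That would require substantial cell loss by 5 μM, whereas calycosin is a mild isoflavone generally tolerated at low micromolar concentrations, especially in 10% serum. Toxicity is therefore an unlikely explanation, although these counts alone don't exclude it, and counting total nuclei in the same wells would document the point.

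We might also worry that counts can fall when osteoclasts merge into fewer, larger cells. That mainly affects overmature cultures, and at three days ours should still be early in fusion.

We should report an IC50 of about 5 μM, as the nominal concentration that halves TRAP-positive multinucleated cell formation under these conditions. The middle dose gives exactly half the vehicle count and the other two bracket it, so no extrapolation is needed. We can take its uncertainty from the four independent preparations.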